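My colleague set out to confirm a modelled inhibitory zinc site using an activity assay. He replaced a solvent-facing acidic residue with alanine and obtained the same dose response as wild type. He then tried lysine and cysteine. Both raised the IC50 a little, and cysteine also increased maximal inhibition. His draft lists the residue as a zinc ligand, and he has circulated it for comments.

The usual approach is to keep substituting until something moves the curve and count that as confirmation. Its flaw is that positions outside the site can pass the same test. Lysine adds a charge that acts at a distance, while cysteine can create a contact or change what bound zinc does. Deeper inhibition is therefore no proof of native coordination either.

The draft should lead with alanine and say, "This side chain is not required for inhibition, and its predicted contact is in doubt." Outright exclusion would go too far, since some sites function with one ligand removed.

Before claiming more, he should reexamine the model and mutate competing candidates, verifying surface expression and activity. He should titrate from submicromolar to millimolar zinc against wild type and a mutant lacking an essential ligand, reporting both the potency and the extent of high-affinity inhibition. He should also seek a zinc-bound structure, which would outweigh a modelled loop.

Other groups' findings are not uniform, so he should test this criticism by comparing the candidates' structural distances and mutant curves.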